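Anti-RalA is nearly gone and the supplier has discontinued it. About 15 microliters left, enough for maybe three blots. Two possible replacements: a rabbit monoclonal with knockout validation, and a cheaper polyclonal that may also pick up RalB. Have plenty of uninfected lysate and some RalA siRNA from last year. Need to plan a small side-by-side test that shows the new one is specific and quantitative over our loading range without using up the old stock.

I'll test both candidates first and spend just one blot's worth of old antibody on the final comparison. The monoclonal is the likely winner, since RalA and RalB run too close together to separate reliably.

I'll transfect RalA and nontargeting siRNA at 10 to 20 nM and harvest at 72 hours. Last year's stock should be fine if kept frozen. On a 12% gel, I'll run duplicate sets of both samples plus uninfected lysate at 0.25, 0.5, 1 and 2 times our usual load, image total protein, then cut the membrane and probe at the recommended dilutions.

A pass means a band near 24 kDa that drops by at least about 70% with knockdown and scales proportionally with load in unsaturated images. If only the polyclonal retains substantial signal, it probably sees RalB, which RalB siRNA would confirm. If neither drops, I'll check knockdown by qPCR or use fresh siRNA. If signal plateaus, I'll load less.

Then I'll compare the winner with 5 µL of old stock on duplicate strips, sealed in small bags, saving the diluted antibody for reuse. If we score RalA modification, I'll include infected lysate, because a monoclonal could miss the shifted form. The polyclonal is the fallback if it passes the same tests. Once satisfied, I'll order enough of one lot for the project.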